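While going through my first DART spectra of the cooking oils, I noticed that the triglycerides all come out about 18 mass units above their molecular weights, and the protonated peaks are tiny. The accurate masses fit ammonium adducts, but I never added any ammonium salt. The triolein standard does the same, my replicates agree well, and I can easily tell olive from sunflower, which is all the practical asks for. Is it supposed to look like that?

Yes, that is how triglycerides normally look by DART. You don't need to add an ammonium salt, because traces of ammonia in the room air, including from people's breath, form ammonium ions in the source. Triglycerides are weak bases but hold ammonium well between their ester groups. Any that do become protonated readily lose a fatty acid, which is another reason those peaks are tiny.

Your accurate masses, standard and replicates all support the assignment, so there is nothing to fix or rerun. For the write-up:

1. Label the peaks as ammonium adducts, 18.034 above the neutral monoisotopic mass. Triolein should be at m/z 902.817, with its weak protonated molecule at 885.791.

2. Explain the difference between the oils through their fatty acids. Olive oil is rich in oleic acid, so 902.8 is prominent, along with 876.8 from the triglyceride with one palmitic and two oleic chains. Ordinary sunflower oil is rich in linoleic acid and favours 896.8 and 898.8, since each extra double bond removes 2.016.

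3. Assign peaks around m/z 600 mainly to fragments formed by loss of a fatty acid. Triolein gives one at 603.5, so these are not in themselves evidence of impurities or degraded oil.

4. Describe the oil peaks by total acyl carbons and double bonds, such as 54:3 for triolein, because mass alone cannot establish which chains are present or where they sit. Compare relative intensities, as absolute signals depend on how much oil reached the gas stream.

If you run more oils, keep the gas temperature and dilution the same, since both affect the pattern. Should the adduct signal ever vary between days, a vial of dilute ammonia solution near the source usually steadies it. An overlay of your olive and sunflower spectra from m/z 850 to 920 will make the comparison the practical asks for.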